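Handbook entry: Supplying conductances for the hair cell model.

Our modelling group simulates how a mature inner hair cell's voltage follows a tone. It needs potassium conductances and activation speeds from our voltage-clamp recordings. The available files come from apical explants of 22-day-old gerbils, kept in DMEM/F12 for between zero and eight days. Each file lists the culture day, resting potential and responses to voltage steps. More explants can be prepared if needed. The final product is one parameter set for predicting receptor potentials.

1. Sort the files by culture day, and base the mature model on acute recordings. Cells stay recordable for at least eight days, but in ordinary medium they lose fast BK current by about day 5. They also regain the immature inward rectifier I_K1, reaching about 100 pA by day 8. Averaging all files would give the model too little fast conductance and distort its response to tones.
2. Buffer new cultures to 40 µM free calcium with roughly 2.2 mM HEDTA, and confirm the concentration. Millimolar calcium closes most resting transducer channels, whose depolarising current maintains maturity. An endolymph-like level increases that current and preserves more BK.
3. Hold explants at 37 °C on collagen-coated coverslips in 100–150 µl DMEM/F12 containing 10 mM HEPES, 2% or 7% serum, and ampicillin. Keep unbuffered dishes for equally long to reveal the effect of calcium.
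4. Read BK near −25 mV, 0.7–1 ms into a step from −84 mV, before slower channels contribute much.
5. Calculate the delayed rectifier as the current at about 160 ms minus the early current at that voltage. It stays large in regressed cells, so total current can hide BK loss.
6. Take KCNQ4 current as the peak minus the steady inward current at −124 mV, because it deactivates there. Its loss in explants is plausible but unconfirmed.
7. Screen for I_K1 with hyperpolarising steps from −64 mV, looking for activation and inward rectification. Avoid fitting leak at very negative voltages, since that erases real I_K1.
8. Admit cultured cells to the model only if their separate currents match acute values, because low calcium does not guarantee full preservation. Resting potential cannot substitute for this check, as I_K1 can replace KCNQ4 with little voltage change.
9. Plot each current against culture day before exporting parameters. The expected timings rest on sparse evidence from apical cells and need local confirmation.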